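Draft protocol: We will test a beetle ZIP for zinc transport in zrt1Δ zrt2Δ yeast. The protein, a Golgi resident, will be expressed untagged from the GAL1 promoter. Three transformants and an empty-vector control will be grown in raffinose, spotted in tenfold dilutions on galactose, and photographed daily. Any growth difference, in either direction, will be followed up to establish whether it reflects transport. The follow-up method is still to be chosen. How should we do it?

Comments: Interference from a tag is a common objection, but this construct has none. What shapes the follow-up is that the protein sits between two internal pools. Activity in such a position lowers one pool as it raises the other, and colony size cannot tell you which change the cell feels, or whether it is simply struggling to make a foreign protein.

Here the pools are Golgi and cytosolic zinc. Because the host imports zinc poorly, it is tempting to count the cytosolic gain as helpful and attribute weak growth to Golgi depletion or expression toxicity. However, a ZIP of this class can impair the strain, probably by overloading the cytosol. The beetle protein may differ, but dismissing a defect could throw away your evidence of activity. Removing zinc is the most telling test, since it should ease an overload without easing either alternative. If growth falls, proceed as follows.

1. Record the defect as unresolved.
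2. Spot all strains on plain galactose and on galactose with 20 µM TPEN, a membrane-permeable chelator. Lower the dose if the control grows badly.
3. Score rescue only when the ZIP strain outgrows its own untreated spots.
4. If plates allow, include 3 mM ZnCl₂. Count worsening only as support for TPEN rescue, because separate stresses can add together. Improvement would suggest Golgi depletion.
5. Report TPEN rescue as consistent with zinc transport into the cytosol, and leave the question open if neither treatment has an effect.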